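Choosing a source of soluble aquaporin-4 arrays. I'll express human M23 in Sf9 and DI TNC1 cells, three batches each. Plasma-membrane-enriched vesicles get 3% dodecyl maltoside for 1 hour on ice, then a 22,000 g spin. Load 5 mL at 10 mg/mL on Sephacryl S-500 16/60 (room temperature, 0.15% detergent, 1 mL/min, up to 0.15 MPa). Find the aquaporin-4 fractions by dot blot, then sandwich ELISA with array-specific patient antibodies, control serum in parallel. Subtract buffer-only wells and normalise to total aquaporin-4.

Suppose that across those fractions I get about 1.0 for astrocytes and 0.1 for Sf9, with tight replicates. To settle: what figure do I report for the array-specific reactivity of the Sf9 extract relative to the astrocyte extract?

Report about 0.1. Per unit of total aquaporin-4, the Sf9 extract has roughly 10% of the array-specific reactivity of the astrocyte extract, or about tenfold less.

The calculation is 0.1 divided by 1.0. Buffer background has already been subtracted, and normalising to total aquaporin-4 accounts for differences in expression and recovery. The parallel control serum shows whether there is nonspecific antibody binding. Give the uncertainty from the three independent batches per cell type.

Could the column be breaking up Sf9 arrays and creating the difference? For that, flow would have to pull tetramers apart, and do so much more in one extract than the other. At 1 mL/min through a 16 mm bore, the superficial velocity is about 30 cm/h. With gaps of around ten micrometres between beads, a rough estimate of the shear stress is a few tenths of a pascal. On an array 100 nm across, that amounts to femtonewtons, around a thousand times less than the piconewton forces needed to separate protein contacts.

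The pressure is also harmless. A maximum of 0.15 MPa is only 1.5 bar, while dissociating protein assemblies by pressure generally takes on the order of 100 MPa. Both extracts pass through the same column under the same conditions, so mechanical damage is not a credible explanation for a tenfold gap.

For the record: "After dodecyl maltoside extraction and size-exclusion chromatography, array-specific reactivity of Sf9-derived M23, normalised to total aquaporin-4, was approximately 10% of that of DI TNC1-derived M23 (three batches each)."

Use DI TNC1 cells as the source of soluble arrays.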